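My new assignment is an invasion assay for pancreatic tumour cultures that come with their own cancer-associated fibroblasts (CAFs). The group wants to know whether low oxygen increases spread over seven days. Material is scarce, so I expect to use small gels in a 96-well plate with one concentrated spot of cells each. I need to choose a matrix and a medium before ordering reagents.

The customary move is to add collagen I to Matrigel for more invasion, but that risks losing the gel before I can measure anything. In densely spotted head and neck cultures with CAFs, it causes contraction and breakdown after roughly five days. If mine did likewise, I could misread shrinkage as an oxygen effect.

For those cultures, the working alternative is pure Matrigel with a medium that drives invasion, and it lasts seven days. Pancreatic cultures lie outside that evidence, so I'll begin with a pilot.

I'll give 30 µL of 4 mg/mL Matrigel two hours to set, then place 5,000 cells at one spot on top. For expansion and assay, I'll use equal parts complete Endothelial Cell Growth Medium 2 and CAF-conditioned DMEM/F12 with 10% serum. Ordinary serum medium is what leaves tumoroids small and non-invasive in Matrigel.

I'll photograph whole gels daily at both oxygen levels, with cell-free gels alongside. If seeded gels contract, I'll shorten the assay. If they hold and the cells invade, I'll run the full comparison without collagen.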